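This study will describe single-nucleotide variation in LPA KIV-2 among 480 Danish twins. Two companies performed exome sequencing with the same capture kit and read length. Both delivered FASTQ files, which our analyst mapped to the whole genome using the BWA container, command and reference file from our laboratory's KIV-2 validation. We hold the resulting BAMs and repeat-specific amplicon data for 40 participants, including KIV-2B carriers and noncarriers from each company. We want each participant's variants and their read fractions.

Input alignments. We will use the existing BAMs. Full remapping is required when reads were first aligned with other software, settings or references, because that alignment divides them between KIV-2 and its near-identical neighbors. Later realignment cannot repair the division, and validated accuracy may not carry over. Here the two companies supplied only raw reads, and all mapping used our validated pipeline. There is no upstream difference to remove, so analysis begins with extraction.

Regions. We will use strict KIV-2 boundaries and retain multimapping reads. Taking the whole gene or adjacent kringles would admit similar sequences whose fixed differences look like variants.

Subtype. For each participant, we will count LPA reads containing a short motif spanning the T allele at position 86 of KIV-3 exon 1. The threshold will be the mean plus two standard deviations of counts in comparably sequenced known noncarriers. Above it, we will extract the whole repeat. Otherwise, we will omit the first-exon region of the KIV-2B unit, the third copy in transcription direction. That region attracts foreign reads in noncarriers but is needed in carriers. The marker is imperfect, although it was established in Europeans and so suits this cohort.

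Calling. Extracted reads will be realigned to one KIV-2 unit, and variants will be called at fractions down to about 1%.

Checks. Against the amplicon data, we will count true positives, false positives and false negatives, and calculate F1 = 2TP/(2TP + FP + FN) separately by company and subtype. We will confirm that KIV-2B variants at exon 1 positions 14, 41 and 86 have similar fractions within each carrier. Their presence in nearly all participants would prompt a search for misassigned reads.

Reporting. We will give positions within the unit and read fractions, alongside our own accuracy estimates. We will not assign variants to particular repeat copies.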